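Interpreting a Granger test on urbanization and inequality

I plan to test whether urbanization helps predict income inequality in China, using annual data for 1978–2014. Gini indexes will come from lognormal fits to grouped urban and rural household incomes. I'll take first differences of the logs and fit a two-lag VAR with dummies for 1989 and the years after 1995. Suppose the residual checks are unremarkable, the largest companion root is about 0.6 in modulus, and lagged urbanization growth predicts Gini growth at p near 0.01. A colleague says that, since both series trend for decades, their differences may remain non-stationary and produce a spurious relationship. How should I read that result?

The colleague's concern would apply if the growth rates themselves behaved like random walks, since the usual Granger test distribution could then be misleading. Decades of trending levels do not imply this, however. A series rising at a fluctuating but stable rate has stationary log differences.

The fitted dynamics address the question fairly directly. A remaining unit root should produce a companion root near one, whereas 0.6 implies that disturbances halve in roughly a year and a half. With only about 34 usable observations, persistence is underestimated, and a step dummy can absorb some of it. Even so, the bias would need to be about 0.4, which is larger than would ordinarily be expected. Together with unremarkable residuals, this makes leftover non-stationarity an unlikely explanation. Unit-root tests on the differences, allowing for the break, would be a useful supplement, although their power is limited.

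The short sample also makes the p-value approximate. It would have to be understated about fivefold to cross 0.05, so a residual bootstrap might soften the evidence but would probably not remove it.

The result should be read as reasonable evidence that past urbanization growth helps predict Gini growth, beyond the Gini's own history and the specified dummies. The spurious-regression objection is not supported by these diagnostics. The finding concerns short-run prediction of this constructed index, and does not establish that urbanization causes inequality, since reforms or industrial growth could move both at different lags.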